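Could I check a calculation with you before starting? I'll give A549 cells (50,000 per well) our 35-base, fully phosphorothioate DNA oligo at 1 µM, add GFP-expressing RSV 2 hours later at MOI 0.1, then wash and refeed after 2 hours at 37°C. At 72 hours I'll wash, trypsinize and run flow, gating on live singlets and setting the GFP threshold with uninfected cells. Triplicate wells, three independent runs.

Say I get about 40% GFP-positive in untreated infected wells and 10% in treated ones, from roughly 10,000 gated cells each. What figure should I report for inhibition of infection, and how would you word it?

I would report 75% inhibition. Treated wells have 10/40, or a quarter, of the control level of infection, so the calculation is 100 × (1 − 10/40). The drop of 30 percentage points is the absolute difference, which is a separate figure.

My one thought is whether the oligo could be killing cells and only looking antiviral. That would matter a lot if you were measuring total fluorescence per well, because fewer cells would give less signal. But you are measuring the fraction of live single cells that are green, and dead cells are washed away or gated out of both the numerator and the denominator. To produce a fourfold drop, toxicity would have to remove infected cells selectively, or damage the monolayer badly enough to stall viral spread. About four hours with 1 µM phosphorothioate DNA, without a transfection reagent, is a mild exposure for A549 cells, and damage on that scale would be obvious at harvest. I don't think it changes your answer.

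Counting precision is fine too. You will have roughly 4,000 positive events against 1,000, so variation between runs will dominate the uncertainty. Average the triplicates within each run, calculate inhibition against that run's own untreated wells, and report the mean and standard deviation of the three values, with n = 3.

I would name the time point, since 72 hours at MOI 0.1 includes several rounds of spread, and word it like this: "Treatment with 1 µM oligonucleotide, added 2 hours before RSV-GFP (MOI 0.1), reduced the proportion of GFP-positive live A549 cells at 72 hours from 40% to 10%, corresponding to 75% inhibition of infection (mean ± SD of three independent experiments, each in triplicate)." Add your measured standard deviation after the 75%.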